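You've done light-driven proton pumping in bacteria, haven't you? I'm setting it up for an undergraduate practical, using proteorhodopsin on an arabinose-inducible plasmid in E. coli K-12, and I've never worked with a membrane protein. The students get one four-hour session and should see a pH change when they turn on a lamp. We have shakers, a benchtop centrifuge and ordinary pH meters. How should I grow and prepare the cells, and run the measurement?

I haven't run it myself, as I'm an AI, but the standard assay suits your equipment: illuminate dense cells in unbuffered salt solution and watch the pH fall. You won't need to purify any protein, but grow the cells beforehand.

The day before, dilute an overnight culture 1:100 into LB with antibiotic and no glucose, allowing 100 mL per group. Shake at 37°C to an OD600 of about 0.5, then add 0.2% L-arabinose and 10 µM all-trans retinal from a 10 mM ethanol stock. Continue in the dark at 30°C for four hours and refrigerate, or induce overnight at 25°C. Grow a matching control without retinal. A pink pellet is your best sign of folded protein. If it stays beige, try fresh retinal and compare 0.02% to 0.5% arabinose.

Have students spin the cells at about 4,000 g for 10 minutes and wash twice in 10 mM NaCl, 10 mM MgSO4 and 0.1 mM CaCl2, since leftover medium buffers away the signal. Resuspend to an OD600 of about 10, in enough to cover the electrode junction, usually 5 to 10 mL. Stir gently in a glass vial in the dark for 20 to 30 minutes until the drift settles. Adjust to about pH 7.2 with 10 mM NaOH or HCl, because pumping weakens in acid.

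Use a bright white or green LED a few centimetres away, with the vial in a clear, room-temperature water bath. Read every 15 seconds through three cycles of five minutes on and five off. Expect a reversible drop of roughly 0.05 to 0.2 units, so the meters must resolve 0.01. The control should show only drift, and 30 µM CCCP (toxic, so dispense it yourself) should largely abolish the response.

Allow about three hours, and rehearse once. Wrap the electrode shaft in foil, as light can shift its reading. If pink cells give little signal, wash again, concentrate them and bring the lamp closer.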